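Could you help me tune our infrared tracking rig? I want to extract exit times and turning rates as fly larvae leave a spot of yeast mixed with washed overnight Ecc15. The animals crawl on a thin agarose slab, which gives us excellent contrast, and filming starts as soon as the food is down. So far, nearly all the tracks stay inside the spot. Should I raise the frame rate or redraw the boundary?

Larvae rapidly leave this mixture when it sits on nutrient agar, but stay when it sits on agarose. Overnight Ecc15 seemingly needs the slab's nutrients to resume metabolism, even when surrounded by yeast. Your tracker is therefore probably right.

First, cast the slab from LB or apple-juice agar and readjust the illumination. Next, leave the spot on it for 30 minutes before introducing animals. Then film for at least 150 minutes, with uncontaminated yeast on the same medium and your present setup as comparisons. Revisit the tracking settings only if visible exits go undetected.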